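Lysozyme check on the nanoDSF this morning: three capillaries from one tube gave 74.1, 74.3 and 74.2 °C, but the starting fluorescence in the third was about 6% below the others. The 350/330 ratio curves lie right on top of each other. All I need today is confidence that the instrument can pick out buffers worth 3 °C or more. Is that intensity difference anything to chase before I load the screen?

No, go ahead and load the screen. Your three melting temperatures span only 0.2 °C, so a 3 °C shift will stand out clearly.

A 6% difference in starting fluorescence is ordinary, and usually comes from small variations in the capillary glass, its seating or a smudge on the outside. These affect both wavelengths almost equally and cancel in the 350/330 ratio, which is why your curves overlay.

For the screen, I'd do the following:

1. Run each buffer in duplicate, with three capillaries of your current buffer as the reference. Your protein may melt less sharply than lysozyme, and these will show its own scatter.
2. Keep the protein concentration constant, typically 0.2 to 0.5 mg/mL. Dilute the stock at least tenfold if you can, so that the storage buffer contributes little.
3. Hold the capillaries by the ends, avoid bubbles, and use the discovery scan to check that all signals are within the recommended range.
4. Heat from 20 to 95 °C at 1 °C per minute, keeping the same ramp for any repeats because apparent Tm can depend on it.

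Look at the curves for your best buffers before trusting the automatic Tm calls. If two tie and your instrument records scattering, favour the one with later or less aggregation.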